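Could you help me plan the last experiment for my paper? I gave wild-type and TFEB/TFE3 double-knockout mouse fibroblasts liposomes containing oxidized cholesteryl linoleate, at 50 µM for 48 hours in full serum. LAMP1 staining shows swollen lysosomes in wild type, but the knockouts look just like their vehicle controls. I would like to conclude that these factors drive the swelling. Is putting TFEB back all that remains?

First find out whether your knockouts received the lipid. Even in full serum, such cells can accumulate less dextran and no detectable extra cholesterol from liposomes. Failed delivery would produce your images, and adding TFEB back might simply repair it. Reports vary between labs, so test your pair.

I would try 25, 50 and 100 µM in both lines, adding 200 and 400 µM for knockouts if matched vehicle is tolerated. Wash and harvest at 2, 8 and 48 hours. Measure total cholesterol per milligram of protein and subtract the vehicle value to get load. Alongside, image a brief dextran pulse and confirm that labeled cargo reaches lysosomes.

Next, repeat your staining at concentrations giving equal loads, keeping the original 50 µM arm. Remeasure load and fit area = genotype + load + genotype × load across the shared range. Distinct curves support your conclusion, especially if wild type shows nuclear translocation and target induction. Coinciding curves favor delivery. If you cannot get the loads to overlap, write that the downstream role remains unresolved.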